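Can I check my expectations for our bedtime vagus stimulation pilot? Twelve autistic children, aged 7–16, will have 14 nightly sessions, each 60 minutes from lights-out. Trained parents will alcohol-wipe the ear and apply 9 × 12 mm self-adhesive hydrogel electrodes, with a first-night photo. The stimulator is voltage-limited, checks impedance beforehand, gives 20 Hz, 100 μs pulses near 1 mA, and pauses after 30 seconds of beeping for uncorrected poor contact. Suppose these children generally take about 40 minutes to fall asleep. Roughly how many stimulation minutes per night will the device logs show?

The ceiling is 60 minutes, and falling asleep doesn't stop the stimulator. I do wonder whether 40 minutes of fidgeting could loosen the electrodes. But small adhesive hydrogels on cleaned skin normally hold for an hour, and 1 mA through roughly 5–10 kΩ needs only 5–10 V, which should leave voltage to spare. Poor placement gets caught beforehand, and later lifting triggers a beep so a parent can press the pad back. Losing much time would take repeated, uncorrected detachments, which I'd expect only on occasional nights or in a child who dislikes the pads. So the logs should typically show close to the full session, roughly 55–60 minutes per night.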